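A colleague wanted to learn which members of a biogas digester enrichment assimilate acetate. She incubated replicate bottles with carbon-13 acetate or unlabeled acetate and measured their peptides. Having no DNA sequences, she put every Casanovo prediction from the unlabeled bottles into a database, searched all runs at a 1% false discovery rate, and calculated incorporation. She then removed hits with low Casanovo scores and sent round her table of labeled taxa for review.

Searching everything and tidying up afterward is the natural first attempt, but it loses real peptides. Incorrect predictions of identical mass can outscore the correct sequence on its own spectra while passing the decoy test. Deleting those hits simply leaves the spectra unassigned. She should rebuild the database from predictions above 0.99 and search again, which can recover more correct labeled peptides than it sacrifices. Because the best threshold varies, she should run complete searches at several values and keep whichever gives the most replicated labeled peptides matching plausible reference proteins.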